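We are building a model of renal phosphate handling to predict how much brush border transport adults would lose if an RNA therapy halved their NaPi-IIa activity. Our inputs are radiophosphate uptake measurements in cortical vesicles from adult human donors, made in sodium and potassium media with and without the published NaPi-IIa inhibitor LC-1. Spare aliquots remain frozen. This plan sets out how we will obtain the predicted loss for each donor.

The only inhibitor in these human data is LC-1, which blocks NaPi-IIb and NaPi-IIc along with NaPi-IIa. Together, IIb and IIc supply roughly 20–40% of sodium-dependent uptake, and the therapy would spare them. Counting them as its target could as much as double the predicted loss.

Before modeling, we will therefore assay the spare aliquots with vehicle, the NaPi-IIa-selective compound BAY-767, and LC-1 side by side. We will titrate both compounds, match DMSO at 1%, and measure triplicates during linear uptake. Subtracting each arm's potassium value from its sodium value gives V, S and P, respectively.

The model's NaPi-IIa fraction will be f = (V − S)/V, making the predicted fractional loss 0.5 × f before compensation. NaPi-IIb/c, at (S − P)/V, and non-SLC34 transport, at P/V, will enter as untargeted components.

If BAY-767 inhibition never levels off, we will flag the prediction as possibly too low. Because vesicle uptake does not measure reabsorption in patients, any extension to urinary phosphate will be labeled an assumption.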